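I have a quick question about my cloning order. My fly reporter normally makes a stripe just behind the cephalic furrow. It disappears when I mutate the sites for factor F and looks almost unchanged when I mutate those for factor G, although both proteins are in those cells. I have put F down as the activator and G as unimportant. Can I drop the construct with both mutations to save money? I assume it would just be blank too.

Keep it, because both labels depend on it. F may work by stopping G from repressing, which would also explain why G's sites seem dispensable.

Stain all four reporters together, normalize the stripe to a co-stained reference, and calculate double minus F mutant. If that is clearly positive while G mutant minus wild type stays near zero, the G sites repress and the F sites counter them. If the double is blank, F remains a plausible activator, though it might block some other repressor. Until you have looked, record both roles as unknown.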